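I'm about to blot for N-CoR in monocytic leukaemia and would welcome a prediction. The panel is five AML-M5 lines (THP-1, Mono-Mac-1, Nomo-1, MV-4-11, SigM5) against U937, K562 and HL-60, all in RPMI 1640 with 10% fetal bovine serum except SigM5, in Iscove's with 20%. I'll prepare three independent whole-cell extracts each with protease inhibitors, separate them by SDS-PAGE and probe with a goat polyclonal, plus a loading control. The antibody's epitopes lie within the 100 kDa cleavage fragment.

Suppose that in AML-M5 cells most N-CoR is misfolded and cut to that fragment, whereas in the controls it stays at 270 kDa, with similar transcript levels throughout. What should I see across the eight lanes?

Since the epitopes lie within the fragment, I expect the antibody to recognise both forms, so cleavage should move the signal down the gel. Misfolding shouldn't hide it, because SDS denatures both forms anyway.

Could cutting after lysis blur the contrast? HL-60 and U937 contain plenty of granule proteases, but these would have to cleave most of the N-CoR to erase the difference. With inhibitors, cold handling and prompt denaturation, I'd expect a minor fragment band at most. I also wonder whether cleavage could have arisen during prolonged culture. That seems unlikely in five independent lines while sparing three controls, and it would affect extrapolation to patients without changing this blot.

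So I predict a dominant band near 100 kDa, with faint or absent 270 kDa signal, in THP-1, Mono-Mac-1, Nomo-1, MV-4-11 and SigM5. U937, K562 and HL-60 should show mainly the 270 kDa band with little or no fragment, and the loading control should be similar throughout. I'd use a gradient gel and a transfer suited to large proteins, keeping both size regions on the membrane. The two forms needn't look equally intense despite similar transcript levels, since their stability and transfer efficiency can differ.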